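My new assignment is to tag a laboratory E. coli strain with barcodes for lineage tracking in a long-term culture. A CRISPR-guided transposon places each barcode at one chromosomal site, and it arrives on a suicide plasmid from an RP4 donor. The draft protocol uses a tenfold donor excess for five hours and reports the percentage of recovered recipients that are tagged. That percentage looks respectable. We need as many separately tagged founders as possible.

I should express trbK from the delivered plasmid and judge the protocol by tagged cells per mating. Without this RP4 entry-exclusion gene, recipients stay open to round after round of conjugation, which can be fatal at a tenfold excess. Our respectable percentage could describe a small remnant of the starting population.

The cassette needs an E. coli promoter and ribosome-binding site. Placement takes some thought, because lineage tags ought to be neutral. Within the transposon it is known to protect, but every founder would keep it. On the backbone it should disappear after delivery, although protection from there is unproven. I will build both.

Each version and the parent plasmid get three matings at 1:1 and three at 10:1, all with the same recipient number and duration. With donors selected out, I will score tagged cells and calculate survival relative to recipients incubated alone. If the backbone version rescues survival and yield equally well, I will take it. Otherwise I will check the integrated version's fitness cost. Unique barcode counts will settle whether we gained founders.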